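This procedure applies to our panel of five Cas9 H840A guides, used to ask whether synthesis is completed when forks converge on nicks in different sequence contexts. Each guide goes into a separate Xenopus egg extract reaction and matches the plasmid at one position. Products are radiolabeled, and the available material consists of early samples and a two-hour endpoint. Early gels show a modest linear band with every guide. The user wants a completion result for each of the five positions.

Cas9 nickase can give a false negative when several targets lie in tandem on one molecule, probably because bound enzyme obstructs repair. Here the five guides are used separately, and each plasmid receives one nick. That arrangement permits detectable repair, so keep the substrate and follow the standard assay.

1. Check every guide against the loading control, because a match could distort normalization.
2. Add each nickase complex for the final ten minutes of licensing. Prepare a matching nuclease-dead reaction to provide a reference with binding but no nicking.
3. Plan about six replicates per guide. Collapse at a lone target is inefficient, and the measurement is noisy.
4. Run the early samples undigested and measure linear (L) and circular (C) monomers. Calculate the collapsed fraction as f = 2L/(L + C), since each collapse produces one daughter of each kind. Sample promptly, because rapid repair lowers the estimate.
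5. If the linear band is obscured, use f = 2(1 − C/C₀), where C₀ is the maximum circular signal in the control.
6. Purify the endpoint DNA with phenol–chloroform. Spin columns would lose high-molecular-weight repair products.
7. Digest and divide the signal of the fragment spanning the nick by that of a control fragment. Divide again by the same ratio from the nuclease-dead reaction, which puts all guides on a common scale.
8. Test each result against its own value of 1 − f/2, adjusted for replication efficiency. Unbroken daughters supply that much signal without repair. For instance, 30% collapse sets a baseline of 85%.
9. Report a reproducible excess as evidence of completed synthesis, together with its uncertainty. If a position stays at baseline, run a positive control with Tet repressor-protected nicks before declaring that repair cannot occur.

The modest linear bands are expected and call for no redesign. Continue to run the guides in separate tubes.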